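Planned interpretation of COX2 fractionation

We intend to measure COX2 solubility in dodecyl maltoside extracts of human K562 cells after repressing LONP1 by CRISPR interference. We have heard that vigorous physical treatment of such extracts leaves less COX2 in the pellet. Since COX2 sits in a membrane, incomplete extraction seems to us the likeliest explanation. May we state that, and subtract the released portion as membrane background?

No, that explanation is too uncertain to state as fact or to use as a correction. Sonication does lower pelleted COX2 in LONP1-depleted human cells, while CLPX and TID1 remain insoluble. However, both completing membrane extraction and shattering real aggregates could produce that result.

Our analysis will depend on neither account. Repressed and control extracts will each be divided, and one part will receive eight 5-second sonication pulses in detergent on ice. Both parts will be centrifuged at 20,000 × g for 20 minutes at 4°C. We will present pellet/(pellet + supernatant) for all four conditions, with total COX2 shown separately and CLPX as the control for retention in the pellet.

If COX2 alone is released, we will ultracentrifuge the supernatant to look for smaller particles before making any claim that it is unaggregated.

Only an excess over control that persists after sonication will be termed strongly insoluble. We will keep the released portion in the results and name it detergent-insoluble but sonication-sensitive.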